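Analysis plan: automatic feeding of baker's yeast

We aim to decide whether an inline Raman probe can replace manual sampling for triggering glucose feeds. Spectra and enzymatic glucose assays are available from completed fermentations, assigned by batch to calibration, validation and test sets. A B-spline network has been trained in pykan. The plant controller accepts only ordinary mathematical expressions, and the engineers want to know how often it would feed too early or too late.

Feeding errors will be estimated for the exact expression installed. The network's score cannot stand in for it, because symbolic conversion can return sound or useless expressions from identically seeded runs.

**Generation.** Directly before each conversion, we will run every calibration spectrum through the pruned network to refresh its cached activations. The converted constants will then be optimised together for about 200 steps, omitting the sparsity penalty.

**Replication.** This is the principal safeguard. We will use ten seeds. At least three, including the lowest scorer and the one proposed for installation, will each be run six times, split between a continuing process and newly launched ones. Agreement among the repeated networks will establish that any remaining variation arises in conversion. Each expression will be stored on creation, and the controller will be programmed from that file.

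**Screening.** Validation batches will supply network accuracy, accuracy of the expression as printed, number of terms and fidelity. We define fidelity as 1 − Σ(e − n)²/Σ(n − mean(n))², with e denoting the expression's glucose estimates and n the network's. Expressions below 0.5 will be excluded and logged as failures. That limit is a thinly supported screen for gross errors, so survivors must also agree adequately with the assays.

**Parallel model.** We will also fit networks with Chebyshev, power or Gaussian radial edges, which can be written down directly. Cross-validation will determine the basis, and seeding will precede weight initialisation. Inputs will be rescaled to [−1, 1] from training ranges, with excursions clipped and flagged.

**Decision and reporting.** One expression will be locked before the test batches are opened. We will then count the occasions on which it and the assay fall on opposite sides of the feeding threshold. The report will list these counts with its coefficients, seed and test accuracy. Medians, ranges and conversion failures will appear in separate within-seed and between-seed tables.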